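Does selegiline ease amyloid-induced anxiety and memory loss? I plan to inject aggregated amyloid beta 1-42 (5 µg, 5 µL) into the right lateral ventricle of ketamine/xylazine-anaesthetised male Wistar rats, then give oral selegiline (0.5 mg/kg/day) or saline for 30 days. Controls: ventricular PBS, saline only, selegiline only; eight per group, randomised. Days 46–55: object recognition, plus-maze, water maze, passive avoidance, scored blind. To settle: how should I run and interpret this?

My first thought is that altered movement could masquerade as memory or anxiety. A 300 g rat receives about 150 µg of selegiline daily. Even allowing for conversion to the weaker l-forms of methamphetamine and amphetamine, that yields at most a few tenths of a mg/kg, against the several mg/kg roughly needed for clear stimulation. These metabolites clear within hours, so they should be gone by testing. Ketamine and surgical soreness last hours to days, against six weeks of recovery, and the PBS group shares both. I doubt movement will distort the result, and swim speed and closed-arm entries will check that.

Could the drug effect run out instead? Selegiline inhibits MAO-B irreversibly, and rat brain replaces the enzyme with a half-time of roughly ten days. If dosing ends on day 45, about half the inhibition remains on day 55. If it ends on day 30, only a fifth to a third remains during testing. Either schedule can reveal lasting protection, but the first also includes ongoing enzyme inhibition.

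I would run it as planned, fixing the dosing dates and infusing at about 1 µL/min. I would test plus-maze first, then object recognition, water maze and finally passive avoidance, because shock carries over. Amyloid rats should first show a deficit against PBS rats. Better discrimination, probe performance, avoidance latency and percentage open-arm time with selegiline, at comparable activity, would then support relief of that deficit. Similar gains with selegiline alone would suggest general enhancement, and neither outcome would establish amyloid clearance.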